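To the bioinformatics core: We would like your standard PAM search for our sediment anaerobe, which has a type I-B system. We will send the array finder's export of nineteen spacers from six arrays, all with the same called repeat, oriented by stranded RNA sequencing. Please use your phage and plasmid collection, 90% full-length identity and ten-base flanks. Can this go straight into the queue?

Reply: With about three spacers per array, the finder has little from which to judge where each repeated unit ends. A rule applied to equally sparse inputs can make the same mistake each time, so six matching calls prove little. Worn terminal repeats probably make the consensus too short, and the remainder is exported as spacer. Real targets could then fall below 90%, and a surplus at the 5′ end would make us extract flanks upstream of the PAM. We might wrongly report no motif.

Because every spacer in a short array can carry a piece of repeat, please send the surrounding DNA too. We will line up distinct spacers from each end and score the commonest base per column. Any run of nearly fixed terminal columns goes back to the repeat, though a single conserved base stays. Once the internal repeats agree, we will queue the search.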